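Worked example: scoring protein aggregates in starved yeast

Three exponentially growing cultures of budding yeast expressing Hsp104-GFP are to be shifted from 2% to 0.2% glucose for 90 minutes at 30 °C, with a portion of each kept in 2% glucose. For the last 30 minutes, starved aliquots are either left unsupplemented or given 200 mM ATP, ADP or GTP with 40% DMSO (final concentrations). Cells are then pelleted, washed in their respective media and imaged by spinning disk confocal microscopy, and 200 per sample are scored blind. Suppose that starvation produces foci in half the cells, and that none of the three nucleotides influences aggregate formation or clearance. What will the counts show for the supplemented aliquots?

The three supplemented aliquots should broadly resemble one another, but they are unlikely to match the 50% in the unsupplemented aliquot, because the treatment itself severely stresses the cells.

Inactive nucleotides would leave about 100 of 200 cells with foci only if the vehicle were harmless. Yeast tolerate a few percent DMSO, but 40% is roughly 5.6 M. Thirty minutes at that concentration is enough to cause osmotic shock, permeabilise membranes and destabilise proteins, and it may kill many cells. The 200 mM nucleotide adds a heavy salt load and, unless neutralised, acidity. The unsupplemented cells experience none of this, so it does not cancel in the comparison.

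The direction of the shift cannot be predicted confidently. Stressed survivors may form extra foci, pushing the count above half, while dead or leaky cells may lose fluorescence or fail to recruit Hsp104, pushing it below. A fall could easily be mistaken for nucleotides dissolving aggregates, and a rise for nucleotides promoting them. Blind scoring and three cultures would simply measure the artefact reproducibly.

The experiment needs a starved aliquot given 40% DMSO without nucleotide, matched as closely as possible for pH and salt, along with a viability stain. Under our assumption, ATP, ADP and GTP would all match that control. If many cells prove dead, a gentler delivery method is needed before the counts can say anything about aggregate clearance.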